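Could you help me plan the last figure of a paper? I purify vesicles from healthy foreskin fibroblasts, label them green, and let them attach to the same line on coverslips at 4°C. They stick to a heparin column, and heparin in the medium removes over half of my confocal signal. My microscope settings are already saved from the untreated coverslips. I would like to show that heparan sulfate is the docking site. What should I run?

Run a heparinase digestion, but replace those saved settings first. Your coverslips may become 2 to 2.5 times brighter, because heparan sulfate on either surface can keep fibroblast vesicles off cells. Heparin is stickier than the native chains, so your observations leave that possibility open.

Adjust the confocal on a digested trial coverslip, aiming for linearity over 0.1–5 times control.

Give cells 1.2 milliunits/mL heparinase I plus 0.6 of heparinase III for one hour at 37°C. Include mock and chondroitinase controls, and stain to confirm removal. In another arm, digest vesicles at half strength overnight at room temperature. Repurify these and their mocks by size exclusion, then check removal by ELISA, along with size and brightness.

Apply 5 × 10^10 vesicles/mL for an hour in the cold, wash, fix, and measure fluorescence per nucleus. Take ln(treated/mock) for each independent repeat, t-test against zero, and exponentiate the mean.

Other groups get mixed results, so see which way yours goes before writing the legend. If binding climbs, your figure supports a barrier.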